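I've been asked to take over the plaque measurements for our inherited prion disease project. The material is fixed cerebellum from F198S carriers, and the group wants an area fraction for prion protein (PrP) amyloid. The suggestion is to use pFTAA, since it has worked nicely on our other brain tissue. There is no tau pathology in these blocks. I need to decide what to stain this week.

I can't assume that whatever glows is PrP just because tau is absent. Here pFTAA can skip real amyloid cores and illuminate their surroundings, probably co-deposited amyloid-β (Aβ). I could end up measuring the wrong protein. I'll therefore locate cores with thioflavin S and a mid-region PrP antibody, then compare neighbouring pFTAA and Aβ sections, alongside a positive dye control. The evidence is thin, so my own slides must decide. Unless pFTAA reproduces those cores, I'll divide thioflavin S core area, excluding Aβ rims, by tissue area.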